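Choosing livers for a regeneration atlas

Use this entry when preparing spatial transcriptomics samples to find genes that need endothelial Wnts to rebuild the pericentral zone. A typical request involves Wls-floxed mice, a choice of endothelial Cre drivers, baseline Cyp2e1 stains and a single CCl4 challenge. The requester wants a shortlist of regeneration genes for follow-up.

1. Choose Cdh5-CreERT2 and leave Wls intact until dosing. Earlier deletion can prevent detectable injury even with Cyp2e1 present, so the shortlist would reflect damaged versus undamaged liver.

2. Administer CCl4 on day 0, followed by tamoxifen daily for three days. Handle Cre-only controls the same way, so both groups meet CCl4 with normal zonation.

3. Release samples for sequencing only after confirming similar day 2 ALT/AST rises, supported by histology and F4/80 infiltrates in companion mice on days 3–5. Unequal damage changes expression independently of regenerative ability.

4. Include each genotype with tamoxifen but no CCl4. Deletion alone lowers pericentral markers, so their loss cannot prove cell death.

5. Collect around days 5, 7 and 15, staining for glutamine synthetase, Cyp2e1 and E-cadherin. Controls should nearly recover within a week. Perivenous E-cadherin signals a defect only if it persists, because it also appears during normal repair.

6. Pilot any substitute line, including a bleed before day 2. Support for Wls protection is limited, and other zonation mutants range from reduced to unchanged injury.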